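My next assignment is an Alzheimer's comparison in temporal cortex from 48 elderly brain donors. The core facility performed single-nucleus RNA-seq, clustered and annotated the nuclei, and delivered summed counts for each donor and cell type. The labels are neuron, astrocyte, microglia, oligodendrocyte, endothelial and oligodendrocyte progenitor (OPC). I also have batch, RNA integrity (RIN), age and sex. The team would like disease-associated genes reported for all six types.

Is there any reason to leave out OPCs? There would be if I were estimating their abundance from homogenized cortex with BRETIGEA. Its OPC markers correlate poorly across bulk samples, and random subsets give conflicting scores, so only the other five types normally serve as covariates.

Here, though, the nuclei were sequenced individually and assigned to types before their counts were added up. Nothing depends on published markers rising and falling together across bulk samples. OPCs stay, and this is an ordinary pseudobulk analysis.

For each type, I will remove donors with too few nuclei, filter genes with low counts and normalize the libraries. Then I will fit `~ diagnosis + batch + RIN + age + sex` in edgeR, treating the donor as the replicate, and control the false discovery rate.

The team will get six tables, each stating how many donors and nuclei contributed. Scarcer populations will have less power, so I will note that a short gene list need not mean a cell type is unaffected.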